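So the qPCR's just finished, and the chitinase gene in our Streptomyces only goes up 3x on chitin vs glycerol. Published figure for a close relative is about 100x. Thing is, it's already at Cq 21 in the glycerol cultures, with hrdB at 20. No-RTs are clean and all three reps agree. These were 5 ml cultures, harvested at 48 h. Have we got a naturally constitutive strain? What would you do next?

Probably not. I'd first suspect that your glycerol cultures were starving by 48 h, since carbon depletion and autolysis can switch chitinases on. Expression close to hrdB fits a derepressed control.

- Pregrow dispersed mycelium in baffled flasks, wash it in exponential phase, and split it into minimal medium with glycerol, colloidal chitin, or chitin plus glucose.
- Sample at 0, 4, 8, 24 and 48 h. A glycerol baseline that starts low and climbs would confirm a timing problem.
- Add a second reference gene, because hrdB can fall in old cultures.

If expression is high even in young glycerol cultures, sequence the amplicon, since Streptomyces carry several differently regulated chitinases. If you grew them in plastic, try glass too, since some plastics can raise a bacterial gene's baseline, though that's a long shot for chitinases. Then check the promoter and run the published relative alongside before calling yours constitutive.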